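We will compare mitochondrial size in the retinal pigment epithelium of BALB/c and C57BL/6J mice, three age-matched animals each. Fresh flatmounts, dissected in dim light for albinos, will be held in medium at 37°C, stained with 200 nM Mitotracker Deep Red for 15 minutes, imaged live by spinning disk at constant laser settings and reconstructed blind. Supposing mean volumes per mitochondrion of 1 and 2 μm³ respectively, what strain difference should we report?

At face value, BALB/c mitochondria have half the volume of C57BL/6J mitochondria. Could the measurement itself fragment mitochondria in albino tissue, which lacks melanin shielding? That would require appreciable light damage before or during acquisition. Dim-light dissection, brief labelling at an ordinary dose and far-red spinning disk imaging make this unlikely, and a stack takes roughly seconds, whereas widespread fission usually takes minutes. Shading by melanin would tend to shrink or split the reconstructed C57BL/6J objects, working against the observed difference.

We will therefore report mean mitochondrial volume as about 50% lower in BALB/c (1 versus 2 μm³), with uncertainty calculated from the three animals per strain.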